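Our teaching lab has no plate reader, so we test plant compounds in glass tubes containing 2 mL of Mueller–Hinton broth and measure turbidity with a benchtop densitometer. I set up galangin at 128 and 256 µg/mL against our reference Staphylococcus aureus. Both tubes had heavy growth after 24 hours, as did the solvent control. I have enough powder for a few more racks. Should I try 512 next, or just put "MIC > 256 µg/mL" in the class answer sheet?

Set up seven tubes in doubling steps from 8 to 512 µg/mL, and read them all. Galangin can suppress S. aureus at lower concentrations while permitting growth at just two to four times its MIC, so both your tubes may have overshot. For now, write "no inhibition at 128 or 256 µg/mL after 24 hours; MIC not determined."

Give every tube the same amount of solvent, and pair each with an uninoculated compound blank. Work out percent inhibition tube by tube: 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

If any reaches about 50%, repeat from 2 to 512 µg/mL, diluting further if the weakest tube inhibits. The MIC is the lowest concentration that reproducibly prevents growth. List any stronger tubes that grow, and confirm them with hourly readings over 24 hours. Only growth in the whole rack supports "MIC > 512."

This pattern does not appear in every laboratory or with every flavonol, so check it on your strain before promising it to students.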